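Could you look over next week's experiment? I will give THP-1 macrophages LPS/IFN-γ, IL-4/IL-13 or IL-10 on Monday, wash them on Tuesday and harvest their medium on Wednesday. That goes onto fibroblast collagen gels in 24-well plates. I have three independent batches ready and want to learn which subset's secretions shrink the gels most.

Keep what you remove on Tuesday. M1 cells release most of their TNF-α, IL-1β and IL-18 early, so Wednesday's media may give misleadingly similar gels. Assay both harvests to check that timing in your cells.

Tuesday's medium also contains your stimulants, which can affect compaction themselves. If the burst has faded by Wednesday, recreate each subset's measured first-day secretions with recombinant proteins in fresh medium, leaving the stimulants out. To a separate portion, add stimulants incubated without cells for 24 hours. If that portion acts like Tuesday's medium, compare the stimulant-free mixtures to rank your subsets.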